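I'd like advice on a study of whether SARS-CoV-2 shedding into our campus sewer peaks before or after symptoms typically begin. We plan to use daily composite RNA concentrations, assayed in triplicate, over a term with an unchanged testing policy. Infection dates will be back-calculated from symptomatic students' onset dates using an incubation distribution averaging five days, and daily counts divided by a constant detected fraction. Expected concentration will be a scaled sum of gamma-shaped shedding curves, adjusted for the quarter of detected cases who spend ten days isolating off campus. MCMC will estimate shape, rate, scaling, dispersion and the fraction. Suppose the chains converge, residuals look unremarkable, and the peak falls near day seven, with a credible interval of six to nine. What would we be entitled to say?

Our timing comes from the lag between the onset curve and the sewer curve, so let's ask what else could move that lag.

We can follow the RNA first. Pipe biofilm and settled solids can retain virus and release it later, while sampler tubing and bottles can adsorb it. Storage degrades some, concentration and extraction lose some, and carried-over inhibitors suppress RT-PCR. Steady losses simply disappear into our scaling factor. To erase a two-day lag, much of the signal would need to be held back for days, whereas campus sewage generally passes through in hours. Retention is more likely to add a small tail, and dating composites by their collection midpoint avoids an artificial delay.

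Next, we hardly know the detected fraction. However, dividing by a constant changes the height of the infection curve without moving it, so the fraction mostly trades off against scaling. It reaches timing only through isolation. If we detect half of infections, 12.5% of shedders leave, and if we detect a quarter, about 6% do. That difference is unlikely to move a reasonably defined peak by two days, and our interval already includes uncertainty in the fraction.

Finally, the incubation period could be wrong. If it really averages four days, though, infections move a day later and our fitted peak moves roughly a day earlier, largely preserving its position relative to onset. Its spread matters somewhat more, so we should deconvolve the onset counts, because subtracting random incubation times would smear the curve.

We would be entitled to say that, under this model, average shedding into the sewer peaks about seven days after infection, roughly two days after typical symptom onset, with a plausible range of one to four days after. This describes the campus average, and it leaves room for substantial shedding before symptoms.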